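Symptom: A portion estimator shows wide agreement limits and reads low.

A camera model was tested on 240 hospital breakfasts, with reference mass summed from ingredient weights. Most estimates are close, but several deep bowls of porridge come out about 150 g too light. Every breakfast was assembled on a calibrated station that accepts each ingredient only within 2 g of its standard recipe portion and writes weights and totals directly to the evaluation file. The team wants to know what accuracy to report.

The natural first move is to score all the breakfasts against the references as they stand, and here that is correct.

Wide limits with a low bias can be an artifact when a reference contains a grossly inflated ingredient weight, such as a decimal slip that turns a serving into kilograms. That calls for repairing the records on independent evidence and reporting scores with both original and corrected labels. This station, however, held every weight within 2 g of a normal portion and saved the totals itself. It leaves no route to a 150 g recording error, so one evaluation is enough.

Take d as predicted minus reference mass. Report mean absolute error as mean(|d|), percentage error as 100 × mean(|d|) / mean(reference), and Bland–Altman limits as mean(d) ± 1.96 × SD(d). Show the plot so readers can see how the porridge affects the limits.

Keep those bowls in the results. They are real misses by the model, possibly because depth is hard to judge from a picture.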